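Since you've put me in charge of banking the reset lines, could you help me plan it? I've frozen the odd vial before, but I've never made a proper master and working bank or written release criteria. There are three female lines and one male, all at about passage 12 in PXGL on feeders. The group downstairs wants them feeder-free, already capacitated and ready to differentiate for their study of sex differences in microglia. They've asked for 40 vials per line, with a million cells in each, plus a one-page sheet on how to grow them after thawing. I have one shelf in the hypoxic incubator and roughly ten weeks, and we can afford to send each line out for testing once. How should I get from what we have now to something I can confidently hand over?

Bank naïve masters first, then make capacitated working banks.

1. In weeks 1 to 2, check mycoplasma in-house and freeze ten master vials per line.
2. In weeks 3 to 4, deplete feeders and capacitate on Geltrex in N2B27 with 2 µM XAV939 for ten days.
3. In weeks 5 to 6, expand all four in E8, two lines at a time if space is tight. Avoid XAF, where the inactive X may erode faster. Freeze 48 million-cell vials each in CryoStor CS10, then store in nitrogen.
4. In weeks 7 to 10, test-thaw and send those cells for SNP arrays, covering copy number and identity.

Release on clean arrays, sterility, negative mycoplasma, over 70% viability, over 90% OCT4 and successful mesoderm induction. Check each female line's XIST clouds, H3K27me3 domains and allelic expression, since faulty X inactivation confounds sex comparisons. Losing both markers indicates erosion.

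The sheet should cover coating, E8 medium, oxygen, 10 µM Y-27632 at thaw, splitting and passage limits. Ask them to differentiate soon after thawing, since erosion happens even in E8. Have someone downstairs trial the sheet.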